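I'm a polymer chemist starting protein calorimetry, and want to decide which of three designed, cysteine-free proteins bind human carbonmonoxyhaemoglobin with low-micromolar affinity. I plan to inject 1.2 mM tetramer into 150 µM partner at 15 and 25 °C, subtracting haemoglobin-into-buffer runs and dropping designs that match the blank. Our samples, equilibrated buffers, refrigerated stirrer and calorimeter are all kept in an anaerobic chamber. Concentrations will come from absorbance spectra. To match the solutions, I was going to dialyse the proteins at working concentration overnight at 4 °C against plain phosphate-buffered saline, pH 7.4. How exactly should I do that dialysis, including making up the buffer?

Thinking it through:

The first issue is whether carbon monoxide will escape overnight unless it is added to the buffer. One millilitre of 1.2 mM tetramer holds 4.8 µmol of bound CO, whereas the free concentration needed to keep it nearly saturated is in the nanomolar range. Even 100 nM throughout a litre represents only 2% of that inventory. Released CO is far more likely to rebind than to cross the membrane, and the chamber removes the oxygen that would displace it or oxidise the haem. Gassing with CO should be unnecessary.

The concentrated protein could also distort the buffer match. A few charges per tetramer amount to a few millimolar against roughly 150 mM salt, so the Donnan imbalance is small. Its osmotic pressure, around 3 kPa, may draw in some water, which measuring concentrations afterwards accounts for. Heat from dilution and dissociation into dimers appears in the planned blank. Meanwhile, 150 µM partner is well above a low-micromolar dissociation constant, and two temperatures reduce the chance of missing a binder with near-zero enthalpy.

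Ordinary dialysis is therefore very likely to work. Per litre, dissolve 8.0 g NaCl, 0.20 g KCl, 1.44 g anhydrous Na₂HPO₄ and 0.24 g KH₂PO₄, adjusting to pH 7.4 before making up to volume. Prepare two litres, filter, degas and equilibrate cold in the chamber. No reductant is needed.

Load each protein into its own rinsed cassette with a cutoff well below its mass, typically 3.5 kDa. Stir them together in one covered litre at 4 °C for three hours, then overnight in the second, wrapping the vessel in foil because light releases bound CO. Recover and centrifuge the samples, then take the spectra for concentration, remembering that there are four haems per tetramer. Use the final dialysate for all dilutions and blanks, and proceed with plain PBS as planned.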